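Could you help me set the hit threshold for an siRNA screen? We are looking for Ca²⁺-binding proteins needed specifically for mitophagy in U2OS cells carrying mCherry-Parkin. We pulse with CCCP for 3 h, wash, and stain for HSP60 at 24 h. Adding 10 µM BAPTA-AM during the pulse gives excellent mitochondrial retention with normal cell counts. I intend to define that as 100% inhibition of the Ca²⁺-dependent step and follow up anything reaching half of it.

First establish whether your reference wells can still carry out general autophagy. BAPTA-AM at 10 µM can shut it down, inflating your 100% mark. Your cutoff could then discard specific, partial hits while favoring genes needed for all autophagy.

1. Load cells exactly as for the screen with vehicle or 2.5, 5 or 10 µM chelator, with and without CCCP.
2. Run each condition in paired wells, adding 200 nM bafilomycin A1 to one for the last 2 h of the pulse.
3. Blot for LC3 and correct for loading. Subtract LC3-II without bafilomycin from LC3-II with it to obtain flux.
4. Adopt a reference dose that retains mitochondria with flux close to vehicle. Try 5 µM first, although that figure rests on limited RPE1 evidence and your blot must confirm it for U2OS.
5. Set the hit threshold from the spread of nontargeting controls, and check that it detects the smaller effect of your new reference. If no dose spares flux while inhibiting clearance, drop BAPTA-AM as a specificity benchmark.

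Finally, put your hits through the same flux test.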